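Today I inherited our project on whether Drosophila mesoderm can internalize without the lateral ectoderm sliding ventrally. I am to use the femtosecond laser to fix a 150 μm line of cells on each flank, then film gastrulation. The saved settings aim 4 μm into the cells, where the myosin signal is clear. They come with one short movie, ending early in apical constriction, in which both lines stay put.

The usual move is to reuse settings that passed a pilot, but lateral cells barely move that early anyway. Anchors made 2–5 μm below the surface resist at first and then detach, so later invagination could fool me into calling lateral movement unnecessary. I will instead focus at the interface between epithelium and vitelline membrane, refocusing along its curve, which should hold throughout invagination. This rule rests on experience rather than measured failure rates, so I will check both flanks of each embryo with kymographs running to the end.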